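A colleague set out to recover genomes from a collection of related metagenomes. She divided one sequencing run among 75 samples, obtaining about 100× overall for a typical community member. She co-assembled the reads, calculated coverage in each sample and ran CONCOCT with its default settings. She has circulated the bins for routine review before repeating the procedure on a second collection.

Rebin from the raw read counts, kept separate by sample, using a multinomial mixture such as MetaGen. Her libraries average only 1.3×, where sampling noise and pseudocounts can mislead CONCOCT's log transformation and Gaussian fit. A count model expects that sparseness and can exploit all 75 samples. The advantage is not universal, so she should compare completeness and contamination in both sets of bins using single-copy genes. If she keeps CONCOCT for the next collection, about twelve contrasting samples at 8×, each profiled individually, would be a better starting point.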